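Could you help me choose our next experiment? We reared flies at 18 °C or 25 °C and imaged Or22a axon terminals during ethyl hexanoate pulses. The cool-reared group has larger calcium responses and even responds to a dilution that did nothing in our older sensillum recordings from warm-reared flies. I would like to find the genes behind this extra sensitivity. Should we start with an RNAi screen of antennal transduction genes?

First establish that receptor sensitivity changed, because the screen depends on it.

Your old recordings cannot show that warm-reared flies miss that dilution. Imaging sums dozens of axons per trial and may reveal activity that a handful of recorded cells cannot, even when averaged. Estimate the best-case detectability as d′ = Δr√N/σ, using a rate increase Δr compatible with your spike confidence interval, N labeled axons, and the trial-to-trial standard deviation of firing, σ. This advantage has little direct testing, so bracket the threshold yourself.

Next, and most important, collect spike and calcium dose-response curves from both rearing groups, with matched odor delivery, test temperature and solvent controls. Use one imaging region per glomerulus and average repeats by fly.

If the spike curve moves toward lower concentrations after cool rearing, your screen has a reasonable basis. If the spike curves overlap closely while calcium differs, investigate synapse number, presynaptic inhibition and terminal calcium handling first. Cool development can enlarge terminal signals without detectably altering firing, probably through more and larger synapses, and a transduction screen would then target the wrong process.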